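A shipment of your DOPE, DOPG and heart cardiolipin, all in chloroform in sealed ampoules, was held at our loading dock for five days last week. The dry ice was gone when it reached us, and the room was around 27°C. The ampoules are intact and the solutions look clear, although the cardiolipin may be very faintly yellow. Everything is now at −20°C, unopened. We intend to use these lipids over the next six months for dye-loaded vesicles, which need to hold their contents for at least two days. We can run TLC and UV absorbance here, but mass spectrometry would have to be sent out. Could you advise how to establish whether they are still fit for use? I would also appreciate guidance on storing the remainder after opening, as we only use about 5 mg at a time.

The DOPE and DOPG are very likely fine after five days in sealed ampoules. The cardiolipin needs checking, because its mainly linoleoyl chains oxidise much more readily. A faint yellow tint alone is inconclusive, but please send us the lot numbers, a photograph and details of the delay now, in case it needs replacing.

Start with silica TLC of all three, loading about 20 to 50 µg and developing in chloroform/methanol/water at 65:25:4. Visualise with iodine or charring, and use a phosphate stain on a duplicate plate. Each should give one main spot. Slower lysolipid spots or fatty acid near the front indicate hydrolysis, while streaking can mean oxidation or overloading. Run unaffected material alongside if you have any.

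TLC can miss early oxidation, so also dry a little cardiolipin, removing all the chloroform, and dissolve it in spectroscopic ethanol at about 0.1 mg/mL. Scan from 200 to 320 nm in quartz. A distinct band near 234 nm indicates conjugated dienes, and absorbance near 270 nm suggests later products. Natural cardiolipin has some background, so comparison with a fresh sample is best. This test says little about the two oleoyl lipids.

Finally, make a small batch of your usual vesicles and follow dye retention for 48 hours against a detergent control. If the chemistry looks clean and leakage matches earlier batches, or stays below roughly 5 to 10%, use them. Replace any lipid with clear extra spots or a strong diene band. If only retention fails, check osmotic balance, then try fresh cardiolipin. Mass spectrometry is worthwhile only if results remain ambiguous.

After opening, divide each into 5 mg portions in amber glass vials with PTFE-lined caps, using a glass syringe. Flush with argon or nitrogen, store at −20°C, and warm to room temperature before uncapping. Mark the liquid level so that evaporation is obvious, and repeat the cardiolipin scan at three months against your first trace.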